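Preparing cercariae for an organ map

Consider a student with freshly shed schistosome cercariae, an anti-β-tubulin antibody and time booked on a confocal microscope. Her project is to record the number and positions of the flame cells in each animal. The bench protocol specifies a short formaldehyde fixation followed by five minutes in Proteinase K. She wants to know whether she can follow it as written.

Digestion causes trouble when the structures of interest are neural. It impairs synapsin staining and often abolishes tubulin labeling of nerves, which is why synapsin work calls for a 2-hour fixation and SDS without enzyme. This student is recording flame cells. Their cilia remain bright after brief digestion, and reduced nerve labeling makes them easier to pick out. The bench protocol suits her purpose.

She should fix the animals in 4% formaldehyde for 20–25 minutes and rinse them in PBSTx, which is PBS plus 0.3% Triton X-100. She then digests for 5 minutes in PBSTx containing 2 µg/mL Proteinase K and 0.5% SDS, and post-fixes in 4% formaldehyde for 10 minutes. Once rinsed and blocked, the specimens spend a night at 4 °C in anti-β-tubulin. A wash lasting over 2 hours precedes a second night in fluorescent secondary antibody.

After washing and mounting, she can collect stacks through the full depth of each animal and mark the position of every flame cell.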